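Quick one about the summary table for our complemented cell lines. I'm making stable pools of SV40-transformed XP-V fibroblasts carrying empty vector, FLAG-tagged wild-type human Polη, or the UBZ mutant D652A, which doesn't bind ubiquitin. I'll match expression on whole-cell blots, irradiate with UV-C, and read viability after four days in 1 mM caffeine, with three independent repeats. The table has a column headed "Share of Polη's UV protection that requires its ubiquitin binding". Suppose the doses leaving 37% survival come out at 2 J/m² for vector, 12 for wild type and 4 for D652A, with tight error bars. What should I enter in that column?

The tempting calculation is (12 − 4)/(12 − 2), or 80%. That kind of subtraction comes from systems where contributions add and an intervention removes exactly one of them, as when a selective inhibitor silences one of two enzymes making the same product. Your column needs both properties.

The comparison itself looks sound. Pools average over integration sites, the tag is shared, and matched expression deals with simple instability. Caffeine deliberately sharpens dependence on Polη, which defines the conditions without invalidating the result.

Additivity is harder to defend. The mutant loses 80% of the gain in tolerated dose. But if survival is roughly exponential, the killing rates are 0.50, 0.083 and 0.25 per J/m², and it loses only 40% of the reduction in killing. Tight error bars cannot choose between those scales.

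Defining the scale would fix that, but selectivity would remain untested. Knowing that D652A abolishes ubiquitin binding does not establish that it does nothing else. The substitution sits in a C-terminal region that also handles PCNA binding, nuclear import and other partner contacts. An altered zinc finger could disturb these, and even be more harmful than having no finger, while giving a normal whole-cell band. Your three lines would look the same whether ubiquitin binding explained all of the defect or little of it. Attribution would take independent evidence, such as other ways of removing binding producing the same loss.

Enter "Not determined", with the footnote: "D37 was 4 J/m² for D652A, versus 12 for wild type and 2 for vector, in 1 mM caffeine." I am confident those values would show that the substitution impairs protection without measuring the share requiring ubiquitin binding. Additional effects of D652A are an unproven risk, but one this design cannot exclude.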